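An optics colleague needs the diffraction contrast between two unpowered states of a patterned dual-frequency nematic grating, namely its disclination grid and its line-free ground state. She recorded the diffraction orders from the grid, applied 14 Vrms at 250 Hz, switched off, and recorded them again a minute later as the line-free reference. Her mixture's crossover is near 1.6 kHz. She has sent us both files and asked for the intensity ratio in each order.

Dividing these files could misstate the contrast, because the reference may contain diffraction from grid that returned after switch-off. Low-frequency drive alone does not reliably erase it.

She should retake the reference after sweeping from 5 kHz to 1 kHz at about 8 Vrms over tens of seconds, so that director fluctuations near crossover tear up the network. She should hold the final frequency until the grating is mostly vertical and line-free, then remove the voltage. Once microscopy without polarizers shows no periodic line patches in the relaxed, illuminated area, she can measure the ratios.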